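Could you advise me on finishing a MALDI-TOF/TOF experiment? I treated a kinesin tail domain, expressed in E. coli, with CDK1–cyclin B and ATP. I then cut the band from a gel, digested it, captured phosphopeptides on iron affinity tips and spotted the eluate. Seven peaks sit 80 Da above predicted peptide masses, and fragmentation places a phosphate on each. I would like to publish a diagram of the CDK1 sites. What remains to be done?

You still need to show that those peaks depend on CDK1. Bacterial preparations can yield real phosphopeptides without added kinase, and fragmentation cannot reveal their origin. Experience varies between laboratories, so test your own material.

Split one substrate batch into at least three reactions with CDK1 and three without, keeping ATP in all. Take each through the gel, digestion and a fresh tip, adding equal β-casein before digestion. Use independent reactions, because respotting one eluate repeats only the final measurement. Background appears intermittently, and a single clean control can easily miss it.

Tally each site across all peptides covering it. Then integrate its peaks in every spectrum, even where they were never selected for fragmentation, and normalise to a casein phosphopeptide.

Put a site on your diagram only if it reproducibly exceeds the controls by more than the replicate scatter. An unconfirmed increase is a possible target, and an unchanged signal cannot be assigned to CDK1. Publish the control values too, and verify key residues by comparing radiolabelled ATP incorporation into wild type and alanine mutants.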